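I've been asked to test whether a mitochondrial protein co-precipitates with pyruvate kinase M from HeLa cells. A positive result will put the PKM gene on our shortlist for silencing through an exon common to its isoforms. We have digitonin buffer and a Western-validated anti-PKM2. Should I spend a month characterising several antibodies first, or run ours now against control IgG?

I would be fishing for one member of a similar pair with a reagent checked only in a different assay. Such reagents can land both members, and then the catch is filed under the wrong name. Indeed, anti-PKM2 can bring down PKM1 and IP3 receptors even from a PKM2 knockout. Ours may well take some PKM1 too.

For that to mislead me, though, my conclusion would have to distinguish the isoforms. Both come from the PKM gene, and the silencing will hit both. Whether the mitochondrial protein arrives on PKM1, PKM2 or a mixture, the same gene goes on the shortlist. A month spent on isoform selectivity would not change that decision.

I'll run ours now, blot input, IgG and IP lanes for bait and partner, and report any reproducible enrichment as association with pyruvate kinase M.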